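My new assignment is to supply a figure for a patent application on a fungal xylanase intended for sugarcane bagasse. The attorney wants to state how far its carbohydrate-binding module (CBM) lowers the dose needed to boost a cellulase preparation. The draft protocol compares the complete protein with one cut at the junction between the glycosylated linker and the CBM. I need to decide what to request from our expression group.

That cut leaves the linker dangling. On milled straw at low solids and conversion, such a remnant makes one fungal xylanase need about fourfold more protein than its bare domain to double glucose release, probably through nonspecific binding. The complete enzyme still wins, but its margin is inflated. Outcomes vary from lab to lab, so I need our own comparison on bagasse.

I want complete, linker-bearing and bare versions from one host. I'll measure melting temperatures and work well under the lowest. Then I'll run replicate molar titrations into constant cellulase, interpolating the dose D for equal glucose at 24 hours. Dose ratios magnify small yield differences, so I need several targets and error estimates. Purified xylan won't do, as it hides the penalty.

D(bare)/D(complete) gives the attorney the net gain from CBM plus linker. D(linker-bearing)/D(bare) gives the remnant's apparent effect. Both go into the application unless the truncations are indistinguishable, in which case either control serves. I'm requesting three proteins.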